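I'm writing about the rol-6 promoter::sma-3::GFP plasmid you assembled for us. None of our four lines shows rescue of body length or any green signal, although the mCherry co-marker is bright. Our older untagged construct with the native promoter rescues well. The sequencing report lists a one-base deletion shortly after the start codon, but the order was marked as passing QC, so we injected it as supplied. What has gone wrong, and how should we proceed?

The one-base deletion is almost certainly the cause. It shifts the reading frame just after the start codon, so neither SMA-3 nor the downstream GFP would be made, while mCherry is expressed independently and stays bright. A plasmid with that deletion should not have passed our QC, and I'm sorry it cost you the injections.

We should correct the plasmid and review why it was released. Please send the order number and sequencing report with a request for a replacement, and ask for whole-plasmid sequencing of the new preparation. The original reads are worth a quick look, since nanopore sequencing can miscall single-base deletions in runs of the same base, but your results suggest this one is real. One Sanger read from your tube would settle it. If it is faster to repair it yourselves, site-directed mutagenesis and resequencing take about a week. I wouldn't spend more time on the four existing lines.

Ask for an elt-3 promoter version too. Even intact sma-3 may not rescue length from a collagen promoter such as rol-6 or dpy-7, possibly because expression is intermittent. Results vary between labs, so test the elt-3 and repaired rol-6 plasmids side by side.

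Before reinjecting, confirm that there is one continuous reading frame through sma-3 and GFP, with no stop codon between them. Inject at about 10 to 20 ng/µl with the same co-marker and carrier DNA to 100 ng/µl, and keep three lines. Measure about 30 transgenic animals and 30 non-transgenic siblings per line, 24 hours after mid-L4, with your native-promoter line as the positive control. Look for GFP in hypodermal nuclei at high magnification in larvae of several ages, because rol-6 expression cycles with the molts and adults may be dark.

Your working construct differs in both promoter and tag, so I would inject an untagged elt-3 version in parallel, which could save you another round. If only the untagged version rescues, move GFP to the N terminus or use SL2::GFP, since Smads are activated by phosphorylation at the extreme C terminus and a tag there can reduce function. If none rescues, try vha-7, and test pharyngeal sma-3 with and without your hypodermal construct, which may add rescue even though it fails alone.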